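**Continuous dexamethasone and PPP limit acinar recovery**

In duct-like organoids expanded from adult mouse pancreatic acinar cells, four days of dexamethasone plus the IGF1R inhibitor picropodophyllin (PPP), followed by four days without them, strongly induces Amylase and Cpa1 mRNA. Keeping both drugs until harvest forfeits that strong late induction. After day 4, dexamethasone lowers both transcripts, and PPP lowers Amylase.

One possible explanation is that the signals that start redifferentiation oppose enzyme expression once cells become acinar. The drugs do lower some acinar markers in fresh acini, but stress or cell loss from cumulative overexposure has not been ruled out. Withdrawal works either way at the doses below.

**Pulse for four days, then withdraw**

1. Start from acinar clusters rather than single cells, and use early passages. Both choices improve recovery. Expand with 50 ng/mL EGF, 4 µM CHIR-99021, 0.25 µM CP-673451, 0.5 µM A83-01 and 10% R-spondin1 conditioned medium. Organoids expanded instead in 10% serum or EGF plus bFGF recover poorly.
2. Prepare an EGF-free base of Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine, 1 mM nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. Keep these supplements throughout, especially nicotinamide.
3. For days 0–4, use base containing 10 µM dexamethasone and 0.2 µM PPP.
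4. On day 4, replace the medium with base lacking both drugs.
5. Harvest on day 8 and judge recovery by Amylase and Cpa1. Krt19 and Mki67 fall under either schedule, so their decline does not demonstrate maturation.

**Where the pulse applies**

Recovery is partial, and organoids with mutant Kras and Trp53 regain enzyme expression only transiently. The advantage over continuous treatment is established for mRNA in this medium, but not for secretion, other doses, or human or stem-cell-derived cultures. Whether four days is the best pulse length is also not established.

Fresh mouse acini need no pulse. Maintain them in base plus 10 µM Y-27632.

**Comparing schedules in another system**

Split one preparation into base alone, pulse and continuous treatment, matching vehicle and feeding. Measure Amylase and Cpa1 mRNA on days 0 and 8, and repeat with independent preparations. If the pulse wins, adopt it. If continuous treatment matches or beats it and exceeds base, withdrawal is unnecessary. If neither beats base, check passage, expansion medium, genotype and drug activity. This comparison shows which schedule works better, but not why.

To restore enzyme expression in expanded mouse acinar organoids at these doses, withdraw both drugs on day 4.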